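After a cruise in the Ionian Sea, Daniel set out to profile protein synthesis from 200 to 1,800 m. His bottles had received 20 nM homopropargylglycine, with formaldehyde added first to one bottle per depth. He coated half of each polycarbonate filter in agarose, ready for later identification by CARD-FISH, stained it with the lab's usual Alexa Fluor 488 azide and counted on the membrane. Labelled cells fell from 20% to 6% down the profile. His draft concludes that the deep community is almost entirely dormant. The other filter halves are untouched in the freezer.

The counts cannot yet support dormancy, because Daniel's preparation loses faint cells in three ways. Agarose present during the click reaction about doubles the background. Ordinary azide reveals only around half the cells found with picolyl azide, which chelates copper and reacts more efficiently. The membrane also gives roughly three times the background of glass. He should rework the frozen halves as follows.

1. Cut wedges from live samples and killed controls, leaving them free of agarose. Enzyme treatment appears unnecessary at this stage.
2. Place each in 300 µl of fresh copper click mixture with 5–10 µM Alexa Fluor 488 picolyl azide for 30 minutes, in the dark at room temperature.
3. Wash three times in about 20 ml of ultrapure water, then dry at 37 °C for 10 minutes.
4. Only then embed the CARD-FISH wedges in 0.1% low-melting agarose, permeabilise and hybridise.
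5. Lay each wedge, cells downward, on a thin coat of 3% gelatine on a slide. Let it dry and peel off the membrane. Most cells should transfer, but he should compare with initial counts and examine the peeled filter, since fragments can raise totals by 10–20%.
6. Photograph at least 800 DAPI-stained cells per replicate at a single exposure, trying about two seconds first and checking for saturation.
7. Score green signals only where they coincide with DAPI, using a threshold that leaves fewer than 2% of killed cells positive. Activity per cell is mean grey value × signal area / incubation hours.

The expected improvements come from few replicates with kit reagents, and the complete sequence with CARD-FISH has not been validated. Daniel should therefore try a few wedges first and confirm that both cells and signal survive hybridisation. If the deep counts remain low, he should examine background and reagent performance before returning to his interpretation.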